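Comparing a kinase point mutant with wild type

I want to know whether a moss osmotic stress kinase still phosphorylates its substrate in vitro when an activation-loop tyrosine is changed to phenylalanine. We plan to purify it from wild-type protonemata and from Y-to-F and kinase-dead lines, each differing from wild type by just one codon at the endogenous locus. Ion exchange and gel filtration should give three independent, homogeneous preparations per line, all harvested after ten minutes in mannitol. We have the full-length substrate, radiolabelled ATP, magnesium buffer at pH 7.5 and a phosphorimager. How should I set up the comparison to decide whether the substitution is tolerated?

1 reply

The main thing to settle is whether label on the substrate can be credited to your kinase. Mannitol activates several kinases in moss, and a trace contaminant could survive even in a preparation that looks homogeneous. Your kinase-dead line, harvested and purified identically, already addresses that. If it gives little signal while the Y-to-F preparation labels well, a passenger enzyme is an unlikely explanation.

You might also wonder about activation state, since phenylalanine cannot be phosphorylated and the change could affect modification of neighbouring loop residues. That would matter for explaining a defect. However, you are asking whether the mutant from stressed tissue still works, and impaired activation is a legitimate way for it to fail. The matched ten-minute harvest suits that question. Differences in abundance are no obstacle either, because you will compare equal amounts of purified protein.

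Autophosphorylation could inflate a total radioactivity measurement, but running the reactions on an SDS gel lets you quantify the substrate band itself. The consideration that does shape the setup is saturation. A weak enzyme can catch up with wild type once substrate runs low, so the informative comparison is the initial rate.

I would run all nine preparations side by side in your magnesium buffer, with equal kinase concentrations, excess substrate and one shared ATP mix, say 100 micromolar with tracer. Sample at about 2, 5, 10 and 20 minutes, image the gels together, and fit the linear part of each time course. Treat each independent preparation as one replicate, subtract the kinase-dead background, and report the mutant rate as a fraction of wild type with its uncertainty.

A rate near wild type means the substitution is tolerated under these conditions. A lower rate clearly above kinase-dead means partial function, and one indistinguishable from kinase-dead means no detectable activity. Three preparations may miss a subtle difference, but I have little doubt they will answer your question, so go ahead with the materials you have.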